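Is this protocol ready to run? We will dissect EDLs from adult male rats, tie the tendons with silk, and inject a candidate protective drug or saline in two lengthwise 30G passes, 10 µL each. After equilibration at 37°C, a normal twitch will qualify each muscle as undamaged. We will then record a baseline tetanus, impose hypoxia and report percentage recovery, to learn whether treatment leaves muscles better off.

One step needs more thought: every specimen is pierced along its length and afterwards treated as whole. In a structure whose long members each have to be unbroken to pull, a fine track can take out many members while removing almost no material.

EDL fibers slant across your needle's route, which probably explains why this muscle is so easily weakened. Your percentages would hide that, because they start from an already lowered baseline. You could announce a benefit when treated muscles end up weaker than ones never injected.

Plan on losing around 30% of maximal specific force to the two passes. The needle procedure is sufficient to cause this, and the 20 µL of saline has no detectable effect on top. The deficit appears mainly at 100–200 Hz, so your twitch check can't certify a muscle as undamaged.

Before starting, pilot untreated, needle-only and saline groups at those frequencies with matched handling, since 30% is only a starting estimate. The last two should agree. In the main experiment, keep the passes identical and retain an uninjected group. Report percentage recovery against saline, and final absolute specific force against both saline and uninjected muscles.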